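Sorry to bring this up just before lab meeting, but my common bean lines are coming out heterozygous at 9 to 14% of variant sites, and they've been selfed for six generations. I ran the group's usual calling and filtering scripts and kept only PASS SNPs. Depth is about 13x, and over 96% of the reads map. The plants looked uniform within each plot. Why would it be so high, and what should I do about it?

The likeliest cause is reads from duplicated regions mapping to one place and creating false heterozygotes. Neither PASS status nor 96% mapping excludes that. Six selfings should leave about 1.6% of initially heterozygous loci unfixed.

To separate the causes, plot heterozygosity by site and by line, and inspect allele balance.

1. Collapsed paralogues make the same sites heterozygous across many lines, often with high depth. Remove sites heterozygous in over 10 to 20% of lines, above twice the median depth, or with MQ below 40. Mapping Mesoamerican lines to an Andean reference can worsen this.

2. Weak genotypes give scattered heterozygotes supported by one or two reads, and your scripts may only filter sites. Set calls to missing below DP 6 or GQ 20, along with heterozygotes outside 0.25 to 0.75 allele balance.

3. Mixed DNA gives skewed allele balance across the genome. Check whether plants were pooled, and re-extract from single plants if needed.

4. Recent outcrossing gives long heterozygous blocks with balanced alleles at normal depth, but is unlikely across all your uniform lines.

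If filtering leaves more than a few percent, test a dozen sites by KASP or Sanger on fresh DNA. For lab meeting, say that you suspect a mapping artefact and are checking whether the lines share the same heterozygous sites.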